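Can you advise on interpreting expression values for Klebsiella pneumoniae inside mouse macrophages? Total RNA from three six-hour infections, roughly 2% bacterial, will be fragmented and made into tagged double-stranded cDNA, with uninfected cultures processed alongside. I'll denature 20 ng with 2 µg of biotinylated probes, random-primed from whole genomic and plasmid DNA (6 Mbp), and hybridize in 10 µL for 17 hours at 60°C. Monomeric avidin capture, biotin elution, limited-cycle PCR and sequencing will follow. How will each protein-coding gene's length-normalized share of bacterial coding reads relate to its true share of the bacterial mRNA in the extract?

The first concern is that probes cover the genome roughly evenly while transcript levels span orders of magnitude, so abundant transcripts might exhaust their probes. Spreading 2 µg over 6 Mbp gives about 0.33 ng of probe per kilobase. The input contains only about 0.4 ng of bacterial cDNA, mostly ribosomal. If roughly 5% is mRNA, all messages together amount to 20 pg. Even a 1 kb transcript making up 5% of that pool contributes just 1 pg, leaving a probe excess of about 300-fold. Saturation would require a single transcript to approach the mass of all the bacterial cDNA. Ribosomal cDNA uses its own probes and takes up reads without altering shares among coding genes.

The second concern is incomplete hybridization, which could favour genes with extra probe copies, such as those on multicopy plasmids. Probe at 0.2 mg/mL is about 0.6 mM in nucleotides, giving a Cot of roughly 35 to 40 mol·s/L over 17 hours. A genome this size half-reanneals at roughly 5 to 10 in standard salt, and sooner in high salt. Even allowing for probes reannealing with each other, most single-copy target should therefore find a partner, leaving extra copies only a modest advantage. Because probe is in excess, the fraction captured is essentially independent of transcript abundance.

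Finally, base composition and length affect capture and amplification. Limited cycling restrains this, so it should mainly add gene-specific scatter, greatest for very short genes or those with extreme GC content.

Each gene's length-normalized share should therefore be approximately proportional to its true share of bacterial mRNA molecules, with a log-log slope near one and no flattening among highly expressed genes. Once the normalized values are scaled to sum to one, they can be read as approximate transcript fractions, with the weakest genes limited mainly by sampling.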